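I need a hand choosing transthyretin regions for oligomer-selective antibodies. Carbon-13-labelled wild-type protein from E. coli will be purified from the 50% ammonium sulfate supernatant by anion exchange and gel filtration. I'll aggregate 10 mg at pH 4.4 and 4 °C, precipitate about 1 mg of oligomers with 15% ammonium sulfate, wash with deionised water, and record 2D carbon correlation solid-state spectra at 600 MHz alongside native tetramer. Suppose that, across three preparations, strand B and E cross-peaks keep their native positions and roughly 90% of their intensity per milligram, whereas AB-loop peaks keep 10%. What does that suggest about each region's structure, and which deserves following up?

The telling detail is that the AB loop loses 90% of its signal in the same samples where strands B and E barely change. With only a tenth of the protein recovered, could co-precipitated tetramer be supplying those native strand peaks? It would have to make up most of the pellet, which is unlikely at 15% ammonium sulfate for a protein that stayed soluble at 50% during purification. More decisively, tetramer would bring its AB-loop peaks along. Their 10% intensity caps contamination at roughly a tenth, far too little to explain the strand signals.

Strands B and E therefore appear to keep their native-like structure in the oligomers, while the AB loop has reproducibly lost its native environment. It may have become mobile or adopted several conformations, since either would weaken its cross-peaks.

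Follow up the AB loop. It helps form the dimer-dimer contacts in the tetramer, so its rearrangement could expose an epitope that native protein conceals. Raise antibodies against peptides spanning the loop, select for oligomer binding, and counter-screen against native tetramer.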